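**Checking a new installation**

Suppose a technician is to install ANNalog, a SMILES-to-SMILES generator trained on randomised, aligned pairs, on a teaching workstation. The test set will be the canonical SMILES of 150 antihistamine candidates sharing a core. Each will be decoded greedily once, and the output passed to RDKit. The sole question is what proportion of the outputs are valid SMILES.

The quantity being measured here is validity alone. Input order becomes important when such a model is judged on how many of a series' scaffolds it recovers, because canonical strings miss most of them. For that purpose, one writes the common core first and forces it as the decoder's prefix.

Scaffold recall plays no part in a parsing check, and nearly all greedy outputs from canonical inputs are valid. The technician should therefore use the test set unchanged and report the number of outputs that parse, divided by 150.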